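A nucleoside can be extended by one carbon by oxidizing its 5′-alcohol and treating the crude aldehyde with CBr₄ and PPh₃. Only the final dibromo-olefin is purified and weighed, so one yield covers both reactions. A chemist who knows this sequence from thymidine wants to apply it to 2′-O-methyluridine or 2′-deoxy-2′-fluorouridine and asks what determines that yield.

Yield is the fraction oxidized, times the fraction remaining available as aldehyde, times the fraction olefinated and recovered. These 2′-substituents favor a C3′-endo pucker, which may let uracil capture the aldehyde and collapse the middle factor. That mechanism is hypothetical, but the unprotected uridines do give polar material that longer reaction cannot rescue. It follows that the base should be blocked before any aldehyde exists. Benzoylate N3 of the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside using benzoyl chloride and diisopropylethylamine in pyridine, then detritylate, oxidize and olefinate. The three factors should now multiply to roughly one half.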